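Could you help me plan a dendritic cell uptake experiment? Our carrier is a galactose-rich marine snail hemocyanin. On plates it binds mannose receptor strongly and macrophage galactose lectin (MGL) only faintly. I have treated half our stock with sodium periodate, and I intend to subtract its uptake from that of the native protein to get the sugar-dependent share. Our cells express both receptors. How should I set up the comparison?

The usual subtraction assumes that periodate abolishes sugar recognition, but residues without vicinal diols, such as 3-substituted galactose, survive. Expect your oxidized carrier to bind mannose receptor less and MGL more, possibly because inner sugars become accessible. That explanation is unproven, but opposing changes could make your subtraction hide real sugar dependence.

First compare native, mock-treated, oxidized, and PNGase F-treated carrier on each receptor, using several periodate doses. PNGase F is also partial and may leave MGL binding unchanged. Then measure native carrier uptake while blocking each receptor separately.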